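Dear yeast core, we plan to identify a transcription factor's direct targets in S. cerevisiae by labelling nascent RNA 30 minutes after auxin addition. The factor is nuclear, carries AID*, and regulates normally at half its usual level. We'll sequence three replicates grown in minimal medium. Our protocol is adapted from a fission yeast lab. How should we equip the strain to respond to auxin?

Your short deadline depends on a method tuned in another species. Improvements made in one host can become drawbacks in another, even when the reasoning behind them seems universal.

An adapted protocol may well point you to Skp1-TIR1, whose tether is supposed to promote ligase assembly. It helps in fission yeast but slows depletion in yours, for no known reason. Leftover factor could keep transcription going, and you would miss real targets.

We would integrate plain rice TIR1 with a medium-strength promoter. Nuclear reporters disappear in some 20 minutes with it, compared with some 120 for the fusion. You give up the fusion's intact baseline and should expect about 30% basal loss, which your factor should tolerate. Before sequencing, measure that loss against the receptor-free tagged strain, and blot at five-minute intervals after 1 mM NAA to verify clearance before labelling.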